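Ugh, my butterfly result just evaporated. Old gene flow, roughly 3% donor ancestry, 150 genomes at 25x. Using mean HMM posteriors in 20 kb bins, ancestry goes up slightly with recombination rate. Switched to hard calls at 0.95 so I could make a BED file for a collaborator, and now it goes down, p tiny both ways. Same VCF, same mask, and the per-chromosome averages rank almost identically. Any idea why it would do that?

The 0.95 cutoff is very likely selecting for long tracts. High recombination chops old donor DNA into pieces too short to call confidently, so you lose more ancestry there, enough to flip a weak slope while barely changing chromosome rankings. Sweep the cutoff from 0.5 to 0.99, and the slope should grow steadily more negative.

Your result may well survive, but posteriors have their own bias, since they drift toward the prior where information is poor. Simulate neutral gene flow with your recombination map, run the same HMM, and see whether your positive slope exceeds the simulated ones. Use a chromosome jackknife, because correlated neighboring bins make both p values too small. Also try a second caller and bins from 1 Mb up to several megabases, since maps of old, rare ancestry can be unreliable at 20 kb. Claim selection only at scales where the maps agree and the sign holds across callers and cutoffs.

Send your collaborator a bedGraph of mean posteriors too, and label the BED as confident tracts only.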